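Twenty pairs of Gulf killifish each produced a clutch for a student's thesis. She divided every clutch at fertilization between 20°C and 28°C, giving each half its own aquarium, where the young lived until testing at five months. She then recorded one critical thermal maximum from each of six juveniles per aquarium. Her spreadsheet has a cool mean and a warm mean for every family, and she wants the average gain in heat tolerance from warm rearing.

Begin with what contributes to an aquarium mean. For family i, write:

Cool mean = μ + Fᵢ + eᵢ

Warm mean = μ + Fᵢ + Δ + Gᵢ + uᵢ

Here μ is the cool baseline, Fᵢ is the family's deviation, Δ is the average rearing effect, and Gᵢ is the family's departure from that effect. The errors eᵢ and uᵢ contain aquarium and sampling noise. All deviations have an expected value of zero.

Would a history term belong here? It would if animals had been acclimated and tested warm before their cool measurement, because killifish can keep some extra tolerance, h, for weeks. Their expected difference would be Δ − h, and an equal mixture of both orders would yield Δ − h/2.

These juveniles, however, lived at one temperature from fertilization and were tested once. The paired columns contain siblings, and no cool-reared fish had an earlier warm stay or trial. Thus h is zero, and the usual paired analysis follows.

1. Calculate dᵢ = warm mean − cool mean for each family. Subtraction removes μ and Fᵢ, leaving Δ + Gᵢ + uᵢ − eᵢ.
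2. Average the twenty differences. The remaining deviations have zero expectation, so this estimates Δ.
3. Calculate their standard deviation, s, and the standard error, s/√20. Families are the independent units, since tankmates share both parents and water.
4. Plot the differences to check for severe skew or outliers.
5. Report the mean ± 2.093 × s/√20, the 95% interval with 19 degrees of freedom.

Unequal cool and warm variances need no adjustment, because s already includes both. The result describes lifelong rearing temperature, including any effect through body size. With one aquarium per family at each temperature, variation among the differences cannot be assigned to family plasticity alone.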